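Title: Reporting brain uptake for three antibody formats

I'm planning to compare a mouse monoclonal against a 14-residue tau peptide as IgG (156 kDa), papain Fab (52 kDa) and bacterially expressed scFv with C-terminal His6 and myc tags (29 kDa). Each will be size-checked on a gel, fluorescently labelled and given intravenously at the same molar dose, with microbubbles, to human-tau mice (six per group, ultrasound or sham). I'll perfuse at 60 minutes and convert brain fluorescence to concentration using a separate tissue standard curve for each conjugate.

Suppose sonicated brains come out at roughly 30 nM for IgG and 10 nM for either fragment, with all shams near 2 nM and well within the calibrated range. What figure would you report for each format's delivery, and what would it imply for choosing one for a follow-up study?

The comparison depends on fluorescence representing concentration equally well for all three formats. Differences in labelling and tissue quenching are handled by the separate tissue curves. One remaining difference is that standards contain fresh conjugate, whereas brains may also contain labelled breakdown products. These would have to supply about two-thirds of the IgG signal to erase its lead. That is unlikely after an hour, and faster fragment breakdown would, if anything, flatter the fragments.

The formats also differ in more than size. Both fragments lose bivalent binding, and the scFv could have lower affinity or be partly misfolded, which a gel would not reveal. Papain usually leaves the binding site intact. For binding to explain a threefold gap, tau capture would have to dominate retention at 60 minutes. Most tau is intracellular, however, and unbound protein leaves brain tissue slowly, so early content should mainly reflect plasma exposure and entry. Rapid renal clearance of the fragments is the likelier explanation. Affinity could matter for later retention, but it would not invalidate the amounts measured here.

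Finally, subtracting shams assumes that residual blood contributes similarly with and without ultrasound. Sonication could leave somewhat more behind, but the IgG background would have to rise about tenfold to explain the gap, which is unlikely in well-perfused brains without evident haemorrhage.

The figures to report are therefore about 30 nM for IgG and 10 nM each for Fab and scFv at 60 minutes, alongside the 2 nM shams. The ultrasound-dependent increments are about 28, 8 and 8 nM, with enhancements of roughly 15-fold, 5-fold and 5-fold as secondary figures. IgG is the reasonable follow-up choice for total brain delivery at equal molar dose. This ranks the formats as constructed, without showing that larger size improves barrier passage or that IgG is more effective therapeutically.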